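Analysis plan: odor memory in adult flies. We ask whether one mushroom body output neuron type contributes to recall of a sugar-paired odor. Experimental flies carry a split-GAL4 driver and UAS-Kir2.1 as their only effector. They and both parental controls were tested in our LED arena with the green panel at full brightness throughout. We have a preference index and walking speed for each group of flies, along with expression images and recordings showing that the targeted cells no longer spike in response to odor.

We will compare genotypes at the single arena setting used.

A bright panel would complicate interpretation if it were driving an opsin. Optogenetic effects on behavior can appear in dim light and vanish in strong light, so a null at full output would then call for lower intensities, each with its own controls. These flies, however, are silenced by Kir2.1, a potassium channel that works independently of illumination. The panel does not set the strength of inhibition, and every genotype sees the same lighting. No intensity series is needed.

The unit of analysis will be the independently trained group. For each parental control, we will calculate the experimental mean preference index minus the control mean, give a 95 percent confidence interval, and apply Holm's correction to the two tests. We will examine walking speed to make sure the scores reflect choice.

A reduction relative to both parents will support a contribution to memory performance. Narrow intervals around zero will be reported as little or no effect of chronic silencing in this assay.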